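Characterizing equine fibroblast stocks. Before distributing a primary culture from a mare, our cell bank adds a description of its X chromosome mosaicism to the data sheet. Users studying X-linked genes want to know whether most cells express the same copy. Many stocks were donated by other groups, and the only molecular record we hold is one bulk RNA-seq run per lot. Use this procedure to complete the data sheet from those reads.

1. Select the X and the two horse autosomes nearest its length. A lot can be imbalanced everywhere, perhaps through cross-contamination, while looking convincingly skewed along the entire X.
2. Call SNPs and correct mapping bias identically on all three. Keep the best-covered SNP per gene, with ten reads per allele and an across-lot mean reference fraction of 0.40–0.60. This limits noise and bias but cannot remove global imbalance.
3. Omit pseudoautosomal and escape regions, because expression from both copies dilutes skew.
4. Convert reference fractions to x = max(r, 1 − r), since phase is unknown. Using at least ten SNPs per chromosome, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), with μ from 0.5 to 1.
5. **Withhold the cell fraction if either autosome gives 0.60 or more**, because silencing an X cannot produce that result. The threshold is empirical, so check that our lots generally sit below it.
6. Otherwise, list the X's μ as the approximate majority fraction. Request DNA genotypes for possibly clonal stocks, whose heterozygous X sites can appear homozygous in RNA.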